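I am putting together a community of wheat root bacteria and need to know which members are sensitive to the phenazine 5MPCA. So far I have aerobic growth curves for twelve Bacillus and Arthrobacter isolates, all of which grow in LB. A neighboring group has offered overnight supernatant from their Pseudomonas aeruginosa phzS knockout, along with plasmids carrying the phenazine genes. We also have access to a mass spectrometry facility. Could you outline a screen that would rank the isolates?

Take the plasmids and make the material in E. coli K-12. Although the knockout lacks the enzyme that consumes 5MPCA, its overnight supernatant may contain very little, and you could end up ranking sensitivity to unrelated secretions. That caution rests on narrow evidence from LB cultures, and other groups' results are mixed, so include the offered sample in step 5.

1. Build a low- to medium-copy plasmid with constitutive phzA-G, phzM and phzS frameshifted at nucleotide 998. This choice matters most, and dropping phzS altogether is untested. Verify the plasmid by sequencing and move it into fresh cells.
2. Make three comparison strains, carrying the vector, phzA-G only and the complete functional pathway.
3. Grow all four overnight at 30 °C in LB with shaking. Retain the antibiotic wherever your isolates tolerate it, and equalize carryover. For sensitive isolates, omit it from all four cultures and expect a lower yield.
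4. Clear the cultures at 7,000 × g for five minutes, then pass them through 0.22 µm filters.
5. Submit samples mixed with an equal volume of methanol for positive-mode LC-MS. Request m/z 239.0815 for 5MPCA and 211.0866 for pyocyanin, with a 10 ppm tolerance. The three comparison strains should show no 5MPCA. Color cannot replace this measurement.
6. Supplement every filtrate with 5 mM dithiothreitol at the last moment, because reduction makes the preparation more active. As these are new targets, also try a range of dithiothreitol concentrations and the reductant by itself.
7. Expose each isolate to a twofold series under good aeration, since activity is lost without oxygen. Expect to need between half and full strength.

Rank the isolates by growth relative to control filtrate at the same dilution, which allows for nutrient depletion. Describe the ranking as sensitivity to a mixture of 5MPCA and the red pyorubin it spontaneously forms.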